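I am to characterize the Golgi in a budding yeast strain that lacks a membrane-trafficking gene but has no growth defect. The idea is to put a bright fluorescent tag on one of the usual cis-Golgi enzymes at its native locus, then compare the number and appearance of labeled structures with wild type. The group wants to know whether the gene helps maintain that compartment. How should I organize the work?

I am tempted to use whatever works in wild type, but healthy growth doesn't tell me that a marker will behave. Cells lacking Ecm9 grow normally, yet Anp1 and Mnn9 are hard to tag with C-terminal 3×mCherry in the BY4741 background. That rests on failed construction alone, with less evidence for Mnn9. Most Golgi glycosyltransferases are also reduced in that mutant's purified Golgi, according to one purification approach. Other mutants are open cases, so I have to check mine.

My first question is whether I can make the strain. I will tag the candidate and a tolerant locus such as SEC7 in mutant and wild type, all in parallel. Failure of the control as well means that the transformation needs attention. Failure of only the candidate, in only the mutant, means that I try another marker or tag. Any claim of lethality would have to wait for tetrad dissection.

My second question is whether a substitute labels the right place. A Golgi protein already tagged in this mutant would be a practical start, and I can test its normal compartment by colocalization with Anp1 in wild type. Sec7 itself won't do, because it marks the late Golgi.

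My third question is whether the mutation changes the marker. Neither successful tagging nor wild-type colocalization answers that. I will measure total fluorescence and fluorescence in puncta for both strains under identical conditions. If the mutant is dimmer or more diffuse, I could mistake less marker for fewer cisternae.

My last question is whether a different kind of protein tells the same story. Two glycosyltransferases can fall together, so my second cis marker must come from outside that class. It might still depend on Golgi recycling, which keeps agreement short of proof.

I will use a marker checked in both strains, and report altered structure only if the second one supports it.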